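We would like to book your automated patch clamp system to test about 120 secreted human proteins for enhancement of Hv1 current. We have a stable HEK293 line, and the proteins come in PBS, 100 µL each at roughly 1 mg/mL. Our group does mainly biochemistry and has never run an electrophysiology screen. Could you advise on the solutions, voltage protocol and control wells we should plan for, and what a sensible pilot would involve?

This is feasible, and I'd plan a two-day pilot before committing the library. Your main constraint is protein: 1 mg/mL is 20 µM for a 50 kDa protein, so a tenfold dilution screens at 2 µM and may miss weak enhancers.

These are sensible starting conditions:

- For the internal solution, use 100 mM MES at pH 6.5 with 2 mM EGTA and caesium salts to about 295 mOsm. Many platforms need some internal fluoride to seal.
- For the external solution, use 100 mM HEPES at pH 7.4, 2 mM calcium chloride and 1 mM magnesium chloride, with NMDG methanesulfonate to about 305 mOsm. Keep EGTA and EDTA out of it, because in HEK cells they can shift activation negative enough to hide an enhancer. Wash out any high-calcium seal enhancer before adding samples, as it precipitates with phosphate.
- Hold at -80 mV and run two-second steps from -60 to +60 mV. Then pulse every 15 to 20 seconds to about 20 mV above threshold, where enhancement shows best. Record three minutes in vehicle and five in protein, then repeat the steps.
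- Keep PBS at 10% throughout, including baseline, and match the final pH, because 0.1 unit shifts gating by about 4 mV.
- On every plate, include vehicle, an unrelated protein or mock purification, parental cells, and a positive control such as fatty-acid-free human albumin, titrated in the pilot. Finish with 100 to 300 µM zinc in phosphate-free solution to confirm the current's identity.

On the first pilot day, optimise cell handling and solutions, aiming for at least half the wells to hold seals above 500 megaohms with stable currents for fifteen minutes. On the second, run the controls and eight to ten proteins in four to six wells each. Masking varies between preparations, so also compare vehicle and albumin with and without 1 mM EGTA at matched pH. Proceed if albumin separates clearly from vehicle in the plain bath, calling hits at three standard deviations above the vehicle change.

Retest hits with fresh protein. Proteins that bind trace zinc can look like activators, but don't discard a hit because it vanishes in EGTA, as a direct activator can too. Check that it still enhances Hv1 H140A, which binds zinc poorly, and confirm association with a binding assay such as FRET. Before booking, please send molecular weights and any additives, particularly carrier albumin, EDTA, azide or glycerol, so we can work out doses and volumes.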